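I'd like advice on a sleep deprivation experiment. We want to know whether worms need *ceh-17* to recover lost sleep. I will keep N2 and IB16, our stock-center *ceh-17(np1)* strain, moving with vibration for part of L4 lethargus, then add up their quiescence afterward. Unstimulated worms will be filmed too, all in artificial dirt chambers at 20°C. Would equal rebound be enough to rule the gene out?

The natural first move is to compare the stocks' rebound totals, but a match would be inconclusive. In undisturbed lethargus, IB16's background masks a quiescence deficit that outcrossing uncovers. Whether it also masks changes in rebound is an open question, which you can test.

Start with allele-specific PCR for *fln-2(ot611)* in both strains. IB16 has it, though another variant might do the masking.

Next, use your unstimulated movies, sampled every 2 seconds. A sleep bout is more than 6 seconds during which frame-to-frame movement stays below 1% of body size, and the intervals between are motion bouts. Regress each sleep duration on the previous motion duration and compare the strains' slopes. Wild type shows homeostatic lengthening, which is undetectable in both stock and outcrossed mutants.

Most importantly, backcross IB16 to wild type that lacks *ot611*, selecting for *np1* and against *ot611*. Run wild type, stock and outcrossed worms together, with and without vibration. A difference between the two mutant lines would point to background. Base your rebound conclusion on the outcrossed line.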